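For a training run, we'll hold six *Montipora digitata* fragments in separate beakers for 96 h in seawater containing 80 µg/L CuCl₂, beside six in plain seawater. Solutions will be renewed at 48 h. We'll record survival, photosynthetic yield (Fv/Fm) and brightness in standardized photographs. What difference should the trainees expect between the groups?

You are judging an exposure by a few downstream signs, which fails when an agent does harm without triggering them. Some compounds, for instance, kill cultured kidney cells without raising the usual injury marker. In your coral, the solvent dimethylformamide can provoke ejection of digestive filaments below its customary 100 µL/L limit, while leaving your three measures unchanged even at 1,500 µL/L.

Such a miss requires an agent that escapes every readout. Yours supplies about 38 µg/L copper, the bleaching positive control for this species, and your photographs measure exactly that response. Expect the copper group to brighten more than the controls, which may pale slightly, with no difference in survival or Fv/Fm. Go ahead with those measurements.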